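An immunologist would naturally assume that half an hour is enough to record the burst of activity from stimulated white blood cells, since several mammals peak well within it. Horse blood peaks at nearly an hour, for unknown reasons, so that recording understates its response.

A microbiologist might equally assume that antibiotic-resistant mutants will form colonies in two days. Under sulfonamides they grow so slowly that plates need about a week, and an earlier look finds none. Both workers have taken their deadline from faster cases.

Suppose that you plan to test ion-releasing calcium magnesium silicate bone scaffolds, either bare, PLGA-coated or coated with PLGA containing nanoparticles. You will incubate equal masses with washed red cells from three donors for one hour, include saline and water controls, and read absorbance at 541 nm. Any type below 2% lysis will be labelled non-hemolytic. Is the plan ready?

Look for a single, conventional endpoint applied to a process that is still running. Whatever happens afterwards is counted as never happening.

| Case | Borrowed deadline | Late event | False reading |
|---|---|---|---|
| Horse blood | Half an hour | Peak activity | Weak cells |
| Sulfonamide plate | Two days | Colonies | No resistance |
| Scaffold | One hour | Lysis | All harmless |

The cases share a pattern, with no common mechanism implied. Expect the plan to understate damage and conceal differences between coatings.

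It is therefore not ready. These ceramics can all fall below 2% at one hour, yet range from almost no lysis to about a third of the cells at 24 hours. Add separate 24-hour triplicates at 37 °C. Cells deteriorate and scaffolds shed particles overnight, so each time needs its own controls and cell-free blanks. Report both times, and assign no label until you have the later result.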